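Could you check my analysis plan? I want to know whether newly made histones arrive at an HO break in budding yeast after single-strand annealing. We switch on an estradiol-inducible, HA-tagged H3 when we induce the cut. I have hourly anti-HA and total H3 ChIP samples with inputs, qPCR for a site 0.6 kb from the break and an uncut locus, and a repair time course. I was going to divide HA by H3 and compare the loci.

Your plan is sound. New histones can go unseen at a repaired yeast break when they are tracked by H3K56 acetylation, because sirtuins appear to strip that mark before it builds up. That readout calls for a parallel culture with nicotinamide. You identify new histones by an HA tag, which a deacetylase cannot remove, so the samples you have will do.

1. Express each IP as a fraction of its input.
2. Calculate (HA IP/input)/(H3 IP/input) at both loci for every time point.
3. Plot the loci separately, alongside the repair curve. Tagged H3 also enters undamaged chromatin through replication and exchange, so the uncut locus may climb too.
4. Plot total H3 alone to see when histones leave and return.
5. Confirm by immunoblot that the tagged protein was present before repair.

A gain in HA per H3 that accompanies H3 recovery and exceeds the gain at the uncut locus supports deposition of new histones at the repaired site.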